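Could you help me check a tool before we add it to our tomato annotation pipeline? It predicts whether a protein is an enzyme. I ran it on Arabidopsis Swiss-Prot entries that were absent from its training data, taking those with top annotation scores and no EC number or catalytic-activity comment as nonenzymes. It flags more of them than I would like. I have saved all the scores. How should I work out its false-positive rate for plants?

Start with your labels, because empty fields don't rule out catalysis and any enzymes left in can inflate your rate. With scores hidden, review every negative's name, family, Gene Ontology terms and cautions, watching for inactive relatives, inhibitors and noncatalytic subunits. Sort them into explicitly catalytic, probably catalytic, supported noncatalytic and unresolved. Then compare the proportion flagged in each. An excess in the first two suggests label trouble, while flags in the third are probably real mistakes. Quote that third group's rate, alone and pooled with the unresolved, beside the overall figure. Evidence for plants is thin, so let your own counts show how much this matters.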